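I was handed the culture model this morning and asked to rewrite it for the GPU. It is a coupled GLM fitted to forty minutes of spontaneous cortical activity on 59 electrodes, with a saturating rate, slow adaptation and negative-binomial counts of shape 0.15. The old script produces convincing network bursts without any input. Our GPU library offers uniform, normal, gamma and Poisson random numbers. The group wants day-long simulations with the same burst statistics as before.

My first thought was that plain Poisson would trigger fewer bursts. But the excess variance, λ²/r, matters mostly at high rates, where runs of zeros can collapse saturated activity. With these weights, I should therefore expect plenty of bursts that go on too long. Scarce bursts are what I would expect after refitting under Poisson.

I will keep the weights and sample Poisson(gλ), drawing g independently from Gamma(shape 0.15, scale 1/0.15) per electrode and bin. The size of the effect is not established, so I will measure durations and intervals with and without g.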